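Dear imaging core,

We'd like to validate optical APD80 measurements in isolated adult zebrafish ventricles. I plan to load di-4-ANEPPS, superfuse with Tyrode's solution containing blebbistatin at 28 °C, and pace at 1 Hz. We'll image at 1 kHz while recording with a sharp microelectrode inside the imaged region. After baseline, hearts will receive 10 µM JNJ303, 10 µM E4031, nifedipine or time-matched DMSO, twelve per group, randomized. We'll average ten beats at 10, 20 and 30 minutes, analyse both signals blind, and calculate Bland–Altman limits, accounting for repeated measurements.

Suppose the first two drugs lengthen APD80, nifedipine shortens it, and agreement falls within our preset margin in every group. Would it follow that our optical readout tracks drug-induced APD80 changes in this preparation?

Both of your signals begin with the same membrane voltage, so the useful question is where they could diverge before becoming APD80 values. The electrode samples one cell, whereas the camera collects light from many cells, including some below the surface. That averaging broadens the optical upstroke and could blur regional differences in repolarization. However, activation across this small ventricle is brief relative to the action potential, the electrode sits inside the imaged region, and any important discrepancy would appear in your agreement limits.

Residual motion, bleaching and blebbistatin fluorescence could distort the optical baseline or repolarization tail. These would not distort the electrode trace in the same way, so paired recordings through 30 minutes test them directly. The dye and blebbistatin might also alter the action potential itself, which both methods would report. That would matter for a claim about untreated hearts, but yours concerns this preparation, and time-matched DMSO accounts for drift.

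The pharmacology deserves similar scrutiny. At 10 µM, JNJ303 or E4031 may affect more than its intended channel, and the contribution of the slow delayed rectifier in zebrafish is uncertain. Neither point undermines your inference, because the drugs only need to change duration, and the electrode independently establishes that they did. Strong E4031 prolongation could cause missed capture or alternating beats at 1 Hz, making averages harder to interpret, but this would be evident in the recordings and is no reason to redesign in advance. Finally, pooling could hide a bias specific to long or short action potentials, but you require agreement in every group and account for repeated measurements.

I see little risk that these results would mislead you, and I would go ahead as planned. If the drugs move APD80 as described and agreement stays within your preset margin, you can conclude with good confidence that the optical readout tracks drug-induced APD80 changes in this preparation, to within that margin, at this pacing rate and over the range observed.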